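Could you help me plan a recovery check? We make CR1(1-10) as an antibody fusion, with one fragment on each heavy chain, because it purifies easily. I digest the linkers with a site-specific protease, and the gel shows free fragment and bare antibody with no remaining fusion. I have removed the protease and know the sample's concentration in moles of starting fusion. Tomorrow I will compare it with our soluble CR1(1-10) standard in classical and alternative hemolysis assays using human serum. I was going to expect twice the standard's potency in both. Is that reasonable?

Yes, use two for both. That expectation fails when the two CR1 units remain on one antibody. They can then give about 6 to 12 times the monomer's alternative-pathway potency, probably by binding neighboring C3b molecules together, while the classical gain stays near two. Your digestion is complete, so each starting molecule has become two independent monomers, and their activities simply add.

1. Titrate the digest and standard on the same plate for each pathway, with identical serum dilution and enough points to reach both plateaus.
2. Include the parent antibody and a processed buffer blank. Neither should inhibit lysis.
3. Divide the standard's molar IC50 by the digest's IC50, expressed in moles of starting fusion per liter. Expect about two in each assay.
4. Divide that ratio by two to estimate the fraction of activity recovered, and repeat independently to learn your assay's scatter.

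If both ratios are low, check for protein lost during cleanup or general inactivation. An alternative-pathway ratio near two is the normal result for this sample.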